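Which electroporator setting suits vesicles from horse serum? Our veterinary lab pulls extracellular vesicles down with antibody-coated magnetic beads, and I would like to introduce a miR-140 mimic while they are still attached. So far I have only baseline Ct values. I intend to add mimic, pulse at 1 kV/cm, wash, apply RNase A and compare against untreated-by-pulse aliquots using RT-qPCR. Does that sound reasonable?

**Best answer:** Make one change before tuning the instrument: incubate the captured vesicles with poly(A) carrier RNA, about 25 µg/mL for 5 minutes, and only then add mimic. Otherwise the beads themselves soak up your cargo. Enough withstands rinsing and RNase to swamp the difference between your aliquots.

Once that background is down, run 3 kV/cm beside 0 and 1 kV/cm, as it may get more RNA in. These values are only a starting guess for horse serum, so check that a blocked zero-field aliquot retains less mimic than an unblocked one.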